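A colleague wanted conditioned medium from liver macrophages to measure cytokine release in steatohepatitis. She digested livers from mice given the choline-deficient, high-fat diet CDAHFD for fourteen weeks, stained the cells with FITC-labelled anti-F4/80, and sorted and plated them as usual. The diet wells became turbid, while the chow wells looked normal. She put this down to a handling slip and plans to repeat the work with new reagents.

New reagents are unlikely to rescue this experiment. The chow cells went through the same handling, which points toward the diseased tissue. Such livers probably contain bacteria from the gut, and digestion would release them into the suspension.

On the repeat, every solution from the enzyme mix through washing, any gradient, staining and sorting should contain 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin. She should continue antibiotics in culture and match the controls. This recipe comes from stellate cell isolation and is unproven for macrophages, so she should first try one mouse per diet, watching those wells and a buffer blank each day. Liver 16S qPCR would help test the suspected source. Even killed bacteria can stimulate cytokine release, so clear medium does not remove that concern.

She should also replace FITC with a far-red label. These fibrotic livers yield delicate cells packed with green-autofluorescent droplets, which could enter her gate without binding antibody. They seem to be stellate cells, although desmin, CD45 and F4/80 co-staining is needed to judge that.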